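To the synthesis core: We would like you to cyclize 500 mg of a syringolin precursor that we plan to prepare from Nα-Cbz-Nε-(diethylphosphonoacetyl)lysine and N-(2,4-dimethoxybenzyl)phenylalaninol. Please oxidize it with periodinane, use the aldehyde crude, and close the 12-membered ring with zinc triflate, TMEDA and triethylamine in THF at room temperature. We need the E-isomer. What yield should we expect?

Thank you for sending the route in advance. Our estimate turns on how congested one of the reacting ends is. A substituent on an amide can help a chain curl into a ring, but close to the site of attack it may also keep the nucleophile out.

Your dimethoxybenzyl (Dmb) group would lie on the central amide, whose nitrogen is attached directly to the aldehyde's α-carbon. For this compound, expect no macrocycle, which is worse than the roughly 20% obtainable without Dmb. Steric obstruction is the probable reason, although that is an inference. We would be likely to consume your whole sample for nothing.

Please send the isomer with Dmb on the lysine ε-nitrogen, for which you can expect about 80%. Begin by stirring Nα-Cbz-lysine overnight at 40 °C in methanol with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN. Next, acylate the secondary amine with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane. Finally, couple unsubstituted phenylalaninol using PyAOP and DIPEA. We can then oxidize and cyclize it just as you requested.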